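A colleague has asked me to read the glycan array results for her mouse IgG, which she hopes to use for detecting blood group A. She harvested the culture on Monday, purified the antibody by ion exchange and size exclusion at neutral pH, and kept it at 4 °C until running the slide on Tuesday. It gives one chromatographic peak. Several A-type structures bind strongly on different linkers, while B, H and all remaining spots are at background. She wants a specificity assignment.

Before trusting a selective pattern, I ask what the antibody has been through. Freezing IgG without a stabilizer, or exposing it to elution acid, can create false array signals that a single chromatographic peak will not reveal. Had this come from a frozen PBS stock, I would be examining damage-sensitive spots and considering a fresh batch protected with trehalose or albumin.

This preparation went from culture to slide in a day, refrigerated and at neutral pH. It was never frozen or acid-eluted, so neither cause applies. There is no reason to add a stabilizer for this measurement or to repeat the purification.

I will analyze it normally. I will subtract local background, average the replicate spots, check the secondary-only control and compare the A structures with their B and H counterparts. Binding to several related glycans across different linkers is what I expect from real recognition.

Provided the routine control is blank, I will report that the antibody is specific for blood group A among the structures tested. She can proceed to her usual validation on typed red cells.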